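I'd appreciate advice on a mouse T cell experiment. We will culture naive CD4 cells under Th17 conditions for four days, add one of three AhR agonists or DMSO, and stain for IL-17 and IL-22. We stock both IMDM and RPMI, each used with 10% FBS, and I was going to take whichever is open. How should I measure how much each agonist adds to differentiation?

Choose the medium deliberately, because your DMSO cells may already be receiving an AhR stimulus. A HepG2 reporter line is known to give roughly 200–300 times more signal in serum-free DMEM than in PBS, even with light excluded during storage, and 10% FBS suppresses that inconsistently. Those numbers may not carry over to T cells or your media, so check.

Expose activated cells for four hours to fresh complete IMDM, fresh complete RPMI, and calcium- and magnesium-free PBS or pure adult human serum. The latter two lower the background in HepG2. Use triplicate DMSO and FICZ wells, measure viability and Cyp1a1 mRNA, and repeat on a second day.

A medium passes if its baseline stays near the PBS or serum level and FICZ induces well both times. PBS cannot sustain a four-day culture, so reserve it for short comparisons.

Agonist order can depend on the fluid, so verify yours by Cyp1a1 mRNA in two. Then differentiate in a passing medium or, failing that, the one with larger repeatable induction, adding an AhR antagonist control to gauge baseline activity.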